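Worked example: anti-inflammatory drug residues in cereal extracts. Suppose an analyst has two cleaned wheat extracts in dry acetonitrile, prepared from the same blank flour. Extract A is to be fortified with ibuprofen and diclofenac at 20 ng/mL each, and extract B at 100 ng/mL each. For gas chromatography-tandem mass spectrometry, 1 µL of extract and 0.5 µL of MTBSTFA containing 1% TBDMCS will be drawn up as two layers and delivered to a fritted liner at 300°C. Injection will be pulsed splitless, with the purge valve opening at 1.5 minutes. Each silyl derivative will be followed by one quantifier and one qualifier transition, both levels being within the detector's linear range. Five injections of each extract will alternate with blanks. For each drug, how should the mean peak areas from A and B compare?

Let's imagine that we get the wrong ratio despite clean blanks and good ion ratios. The step we haven't observed is silylation in the liner, so we ask whether its yield could differ between A and B.

Could the reagent run out? We inject 20 or 100 pg of each drug, less than a picomole, alongside roughly two micromoles of MTBSTFA. Wheat co-extractives consume some, but the extracts are clean, dry and from the same flour, so that demand is small and equal.

Could conversion be incomplete? Contact is brief, and diclofenac can also cyclise in a hot inlet. With reagent in vast excess, however, both pathways are effectively first order in drug. We may lose a fraction, but it should be the same fraction at both levels. The same goes for material vented when the purge opens.

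What about active sites on the frit? A fixed loss would hurt A more: losing 5 pg from each injection would turn a ratio of 5 into about 6.3. But the reagent caps those sites and the shared matrix masks them, so we expect a minor effect. Including reagent in the blanks lets us see any retained drug that is derivatised on a later injection.

We therefore expect B's mean peak area to be about five times A's for each drug, within injection scatter. Ibuprofen and diclofenac need not give the same absolute areas, since their yields and detector responses differ.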